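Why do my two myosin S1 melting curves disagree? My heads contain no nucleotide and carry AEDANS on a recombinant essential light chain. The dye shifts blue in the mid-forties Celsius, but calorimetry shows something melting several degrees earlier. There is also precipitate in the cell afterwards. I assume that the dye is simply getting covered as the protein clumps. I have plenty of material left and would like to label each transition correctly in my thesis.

Before calling it clumping, take a spectrum of the labelled light chain on its own. Its peak can lie roughly 5 nm below that of the bound form, making dissociation look just like the burial you have in mind.

Compare free and bound samples before any heating, with excitation at 365 nm. This is the essential control, since the bluer free state is known from only limited spectra. Identical spectra would rule out dissociation as the sole cause.

For the melt, normalize L = I450/I535 and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. Here T0.5 locates the transition and d describes its breadth. Ramp the isolated chain too, since an unchanging L implies that the complex is required. Then try dye positions close to and distant from the interface. If they behave alike, a single local contact is a poor explanation.

To test your aggregation idea directly, add αB-crystallin at 1:1 by mass. It should postpone aggregation considerably, and a signal caused by aggregation should move with it.

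For physical evidence, sample along the ramp, cool the samples and centrifuge for 20 minutes at 140,000 g. Gels showing light chain in supernatants that have lost their heavy chain support release. Trapping in the pellet can lower the recovery, and the timing is rough because the heavy chain must aggregate first.

Finally, compare calorimetry with the tryptophan ratio I320/I365, which tracks the motor domain. Leave out crystallin because it has tryptophans too. Use a common heating rate, say 1°C/min, as irreversible melts depend on it. Your mismatch may persist, because without nucleotide the dye can miss the first calorimetric transition.

Given consistent controls, label the dye step as probable light-chain release associated with regulatory-domain unfolding, and leave the order of those events open.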